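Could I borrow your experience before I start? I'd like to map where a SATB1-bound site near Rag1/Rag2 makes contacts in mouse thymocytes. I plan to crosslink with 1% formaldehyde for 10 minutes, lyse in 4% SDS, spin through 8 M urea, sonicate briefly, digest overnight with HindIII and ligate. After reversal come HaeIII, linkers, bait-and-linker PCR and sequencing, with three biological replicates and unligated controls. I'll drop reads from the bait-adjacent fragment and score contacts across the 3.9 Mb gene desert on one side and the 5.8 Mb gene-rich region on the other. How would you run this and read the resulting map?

Your readout counts amplifiable DNA joined to the bait, so it helps to picture the map without any specific contacts. You would still see a strong peak around the bait, decaying with distance, over scattered random ligations. Unligated controls reveal mispriming but cannot measure that background. Dilute ligation and a sample de-crosslinked before ligation will help, and random joins are unlikely to produce reproducible distant clusters.

The SDS and urea look harsh, but covalent crosslinks should survive while loosely associated material is removed. Keep the preparation unheated, dialyse out the denaturants, and sonicate only enough to disperse it, since HindIII fragments average a few kilobases. Check digestion at the bait by qPCR, aiming for roughly 70% or better.

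The desert could also look quiet because repeats map poorly or fragments lack usable HaeIII ends. That can distort individual windows, but is unlikely to erase megabases of signal once you count only informative fragments.

I would go ahead as planned. Pool several PCRs per replicate, exclude self-ligated and undigested products, and score windows of informative fragments against a distance-decay background. Compare the two sides at matched distances out to 3.9 Mb, treating the remainder separately. I would expect more contacts on the gene-rich side, and reproducible enrichment there can be read as preferential proximity to your bait in urea-resistant chromatin. Ordinary domain and compartment organisation could also give that asymmetry, so attributing it to SATB1 would need stage-matched SATB1-deficient thymocytes.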